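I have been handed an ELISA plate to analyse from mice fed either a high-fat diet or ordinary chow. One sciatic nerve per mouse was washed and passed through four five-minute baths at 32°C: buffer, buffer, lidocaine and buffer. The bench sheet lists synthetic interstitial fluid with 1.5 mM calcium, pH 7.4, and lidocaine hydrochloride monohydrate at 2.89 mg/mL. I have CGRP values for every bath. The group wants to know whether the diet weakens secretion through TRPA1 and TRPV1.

That 2.89 mg/mL of monohydrate, at about 289 g/mol, works out to 10 mM lidocaine. At this concentration, release from mouse sciatic nerve depends almost entirely on the two channels, and losing either removes more than nine tenths of it.

I would have worried if the sheet had said 30 mM or undiluted clinical solution. At 30 mM, normal nerves release less, while a channel-independent route, fed partly by internal calcium stores, makes deficient nerves release more. Similar group values could then conceal a real defect. These nerves never met that concentration, so the ordinary analysis applies and nothing needs repeating.

For each nerve, I will subtract the CGRP in the second bath from that in the third, then compare the diets with a Mann–Whitney test. Lower release on the high-fat diet would be consistent with weakened channel-mediated secretion, although it would not identify which channel was affected. Strong, similar release in both groups would argue against a major loss of function. I will report the difference with its uncertainty.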